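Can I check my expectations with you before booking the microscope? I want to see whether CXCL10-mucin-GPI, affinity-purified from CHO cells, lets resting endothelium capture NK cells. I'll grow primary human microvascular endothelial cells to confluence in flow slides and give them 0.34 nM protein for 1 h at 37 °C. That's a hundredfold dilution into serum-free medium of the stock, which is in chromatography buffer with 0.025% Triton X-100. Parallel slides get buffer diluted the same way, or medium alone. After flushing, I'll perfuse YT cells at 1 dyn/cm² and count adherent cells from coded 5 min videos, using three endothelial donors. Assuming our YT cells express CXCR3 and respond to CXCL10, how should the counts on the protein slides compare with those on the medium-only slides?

Let's start with what reaches the cells. Diluted Triton is 0.00025%, or about 4 µM, against a critical micelle concentration of roughly 250 µM. That is well below lytic levels and unlikely to activate endothelium in an hour. Our buffer slides would show it if it did.

Could inserting any GPI protein activate the cells? At 0.34 nM, we have about 2 × 10^11 molecules per mL. Assuming a 0.4 mm channel and 10^5 cells per cm², we offer roughly 80,000 per cell, against the order of a billion membrane lipids. Without cross-linking, that is a tiny disturbance, and an hour is also short for substantial new E-selectin or VCAM-1 expression. The buffer slides cannot exclude this effect, but it is unlikely.

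Do we then have enough protein? Diffusion covers roughly half a millimetre in an hour, so most of it can reach the monolayer. If 1 to 10% inserts, we get roughly 1 to 10 molecules per µm², or tens to hundreds across a cell contact. That is plausible for triggering CXCR3, which activates integrins within seconds. Resting endothelium already carries ICAM-2 and some ICAM-1, and 1 dyn/cm² is gentle enough to allow brief contacts.

We should therefore expect more adherent YT cells on the protein slides than on the medium-only slides, with buffer slides close to medium. The size of the increase will probably vary by donor. Go ahead and book; CXCR3 blockade would be the follow-up for assigning the effect specifically to the chemokine.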